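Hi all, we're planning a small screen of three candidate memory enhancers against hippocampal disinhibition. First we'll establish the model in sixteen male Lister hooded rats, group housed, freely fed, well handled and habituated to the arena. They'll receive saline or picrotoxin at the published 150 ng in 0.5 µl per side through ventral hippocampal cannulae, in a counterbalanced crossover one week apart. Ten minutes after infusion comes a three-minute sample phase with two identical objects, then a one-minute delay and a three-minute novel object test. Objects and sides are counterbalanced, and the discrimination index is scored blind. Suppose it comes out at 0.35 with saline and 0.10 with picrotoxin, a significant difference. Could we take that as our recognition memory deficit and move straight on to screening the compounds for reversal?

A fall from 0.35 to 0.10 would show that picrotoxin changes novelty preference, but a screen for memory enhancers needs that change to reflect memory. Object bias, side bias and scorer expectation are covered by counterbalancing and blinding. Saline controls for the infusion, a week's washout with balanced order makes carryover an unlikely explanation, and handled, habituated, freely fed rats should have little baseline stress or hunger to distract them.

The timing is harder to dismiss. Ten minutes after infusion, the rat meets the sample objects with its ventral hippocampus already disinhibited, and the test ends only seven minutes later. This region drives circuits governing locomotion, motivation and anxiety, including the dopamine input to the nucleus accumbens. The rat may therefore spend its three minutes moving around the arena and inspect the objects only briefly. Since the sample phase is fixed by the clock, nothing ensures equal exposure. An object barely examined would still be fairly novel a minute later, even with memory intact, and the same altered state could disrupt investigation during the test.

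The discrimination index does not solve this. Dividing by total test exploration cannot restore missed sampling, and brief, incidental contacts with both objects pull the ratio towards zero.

Equal contact time would not fully settle the matter either, because a rat can be beside an object while its brain is in no state to register it. Removing inhibition from a recurrent excitatory circuit can produce epileptic discharges, and focal ones need not cause an obvious convulsion. Someone timing object contacts could easily overlook a brief shake or twitch.

Whether this happens at a supposedly subconvulsive dose is an empirical matter that no argument could decide. Limited experimental evidence suggests that 150 ng per side can bring on frequent wet dog shakes, sometimes full seizures, and less sampling, and 100 ng is not reliably clean. This varies between laboratories, and its contribution to the deficit is uncertain, so it must be checked in this colony. Where it occurs, reversal might simply mean that a compound is anticonvulsant.

The screen should wait. Observe and record every rat from infusion until thirty minutes afterwards, scoring shakes, facial twitches, wild running and clonic movements, and compare sample exploration and activity with saline. Step the dose down, starting at half, if either assessment is abnormal. Proceed with a dose that lowers discrimination while leaving both clear, describing it as free of visible seizure signs, since observation cannot exclude purely electrical seizures.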